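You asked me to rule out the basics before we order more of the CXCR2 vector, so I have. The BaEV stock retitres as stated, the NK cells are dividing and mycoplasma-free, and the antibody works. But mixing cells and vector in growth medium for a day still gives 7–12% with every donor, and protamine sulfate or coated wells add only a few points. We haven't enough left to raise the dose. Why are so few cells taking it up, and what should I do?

My best bet is that too little vector binds and enters the cells in ordinary medium. I'd first thicken it to about 3 centipoise (cP) with methylcellulose. This can raise BaEV transduction of NK cells severalfold at the same dose without evident toxicity, possibly by prolonging receptor contact.

Use a 3% stock of roughly 56 kDa methylcellulose, and find the concentration giving 3 cP by checking 0.1 to 0.8% dilutions in a viscometer at 37°C. Thicker is not better. Mix 100,000 cells, vector and 100 U/mL IL-2 in 200 µL at that final concentration, then wash with warm medium after 24 hours. Skip protamine and coating, as enhancers are unlikely to add anything.

The alternative is a spin. Coat non-tissue-culture-treated plates with RetroNectin at 20 µg/mL, block with 2% BSA, and spin the vector on at 1,000 to 2,000 g for two hours at 32°C. Add the cells at about one million per mL in their usual cytokines, without protamine, keeping the volume near 100 µL in a flat 96-well plate. Spin at 800 g for 30 minutes, incubate overnight and top up the next morning.

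Vectofusin-1, which promotes attachment and fusion, also works with BaEV. Mix it with the vector in serum-free medium, add to the cells within ten minutes for a final 10 µg/mL, and spin at 400 g for one to two hours.

Thickening isn't proven to beat spinning, so compare these with your current method, using one donor and 50,000 to 100,000 cells per well to spare your stock. Include untransduced cells, and read viability and expression around day nine, since carried-over protein inflates early readings.

You may also be undercounting. CXCR2 internalises on binding IL-8 and related chemokines, which these cultures can contain. Wash an aliquot and rest it in fresh medium at 37°C for a few hours before staining, and measure vector copy number at day seven or later. Around 0.1 copies per cell confirms poor delivery, whereas much more points to internalisation or a weak promoter.

If delivery stays low, try BX795 at about 6 µM during transduction to dampen antiviral sensing, watching viability. Failing that, sort the positive cells and expand them on feeders. I'd hold the order until you have this comparison.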